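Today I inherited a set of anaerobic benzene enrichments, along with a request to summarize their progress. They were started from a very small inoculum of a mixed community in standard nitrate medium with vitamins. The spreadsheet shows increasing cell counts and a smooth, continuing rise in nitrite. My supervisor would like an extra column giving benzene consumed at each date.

A column of nitrite divided by 15 could show substantial degradation in bottles that have lost no benzene at all. Dividing by 10 to allow for biomass would only enlarge that error. With so few starting cells, the degraders may lag while their neighbours grow on other donors. I suspect the vitamins, although only timing implicates them. For now, I will write "nitrate reduction under way, probably little or no benzene consumed".

To supply numbers, I need gas chromatography on plenty of replicates, with nitrate and nitrite from the same bottles. I also need uninoculated controls for physical loss, benzene-free controls for background activity, and vitamin-free controls to test my suspicion.

Then I can graph nitrite against nitrate used. While they match one-for-one, I expect benzene to stay put. Where nitrite starts falling behind, I will check whether benzene begins to disappear. Simply subtracting background nitrite will not rescue the conversion, because the later yield can be several times lower than theory.

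Finally, I will organize the summary by measured degradation stage, since bottles started together may become active far apart.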